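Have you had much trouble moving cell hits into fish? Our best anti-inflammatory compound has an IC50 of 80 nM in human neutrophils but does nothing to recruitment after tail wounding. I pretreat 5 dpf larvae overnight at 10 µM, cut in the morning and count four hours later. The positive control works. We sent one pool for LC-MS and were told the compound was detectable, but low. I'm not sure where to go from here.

Cell hits often fail in fish, and too little exposure is the likeliest reason here. Ask the LC-MS lab for an amount per larva. Taking a larva as roughly 0.4 µL, 80 nM is only about 0.03 pmol per fish, but you'd want many times that because much of the compound may be bound or sitting in yolk.

Overnight pretreatment may not give the highest exposure, since levels in larvae can fall even in a constant bath. That varies with compound, age and lab, so check by measuring triplicate pools of 20 quickly rinsed larvae after one hour, four hours and overnight, with matching bath samples. A falling bath concentration suggests sticking or degradation, so use glass and fresh solution. An early peak in healthy fish followed by a decline suggests metabolism or excretion, so pretreat for just one or two hours. Consistently low levels suggest poor entry or fast clearance, so try 30 and 100 µM if solubility and health allow. Keep the compound in the water after cutting, too.

If bathing fails, inject 1 to 2 nL into the circulation at 3 dpf, or try a more permeable analogue.

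If exposure is ample, check that the binding site is conserved in zebrafish and that recruitment needs your target. An established inhibitor of that target or an F0 CRISPR knockout, covering any paralogues, will test the latter. If neither reduces recruitment, switch to an assay closer to what you measured in human neutrophils.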